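Counting reporter spots after blocking their breakdown is meant to reveal how fast cells recycle their contents by autophagy. With prolonged treatment, however, counts can shift in strains that cannot perform autophagy at all. The drug possibly disturbs other processes, and any spots added this way are mistaken for recycling.

Plant physiologists face a similar difficulty when they suspend photosystem repair with streptomycin. Leaves also become slower to clear the protective pigment zeaxanthin, possibly as a response to blocked repair. The mechanisms differ, but neither treatment alters only its advertised process.

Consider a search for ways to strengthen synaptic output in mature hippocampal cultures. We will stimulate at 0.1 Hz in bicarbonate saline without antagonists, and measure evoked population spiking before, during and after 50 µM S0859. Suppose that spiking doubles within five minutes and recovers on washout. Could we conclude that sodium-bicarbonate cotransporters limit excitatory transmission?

The inference assigns a whole drug response to one target, although anything else the drug changes is included. Cotransport corresponds to repair, and the overlooked process is the inhibition that normally curtails evoked spiking. Removing it could double the response with no contribution from transport.

The conclusion is therefore unsupported. At this concentration S0859 can abolish postsynaptic GABA-A responses within minutes, sparing glutamatergic currents. Washout cannot tell the two actions apart. Test responses to 30 µM isoguvacine in tetrodotoxin, and if conductance falls, see whether an equivalent gabazine block also doubles spiking. Until an independent manipulation that preserves GABA-A conductance reproduces the effect, report that S0859 increased spiking and that receptor and transporter inhibition have not been distinguished.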